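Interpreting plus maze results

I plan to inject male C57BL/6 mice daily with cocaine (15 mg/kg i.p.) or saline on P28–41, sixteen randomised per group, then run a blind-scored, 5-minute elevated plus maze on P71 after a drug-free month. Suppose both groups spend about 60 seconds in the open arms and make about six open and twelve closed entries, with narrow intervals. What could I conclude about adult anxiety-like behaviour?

Let's follow the mouse. For two weeks in adolescence it is picked up, injected and, if given cocaine, stimulated for an hour or so. The drug clears within hours, and acute withdrawal is long over by P71. It is then carried to an unfamiliar maze, with no injection, and spends five minutes balancing exploration against exposure. We are therefore measuring whatever lasting change remains, which is the state we wanted.

Could altered movement be disguising altered anxiety? A more anxious but more active mouse might reach the open arms as often as a control. To hide a meaningful effect, though, that extra activity should also show in closed or total entries. We have twelve closed and eighteen total entries in both groups, with a third of entries into open arms, so this explanation has little support.

Could the handling and transfer leave every mouse too frightened to show a difference? We would then expect open-arm time near zero. Sixty seconds is 20% of the session, which leaves room to move either way, and both groups share the injection history.

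We can conclude that this adolescent cocaine regimen produced no appreciable change in plus maze anxiety-like behaviour in adult male C57BL/6 mice after a drug-free month, with no sign of a locomotor difference. The narrow intervals make this an informative null, and the interval on the group difference tells us how large an effect we can exclude. It does not address early withdrawal or responses to a later stress or cocaine challenge.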